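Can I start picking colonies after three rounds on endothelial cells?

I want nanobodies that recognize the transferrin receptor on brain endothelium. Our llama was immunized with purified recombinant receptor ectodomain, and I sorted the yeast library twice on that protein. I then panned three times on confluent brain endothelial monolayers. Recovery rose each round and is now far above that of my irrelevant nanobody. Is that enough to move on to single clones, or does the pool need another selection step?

Yes, go ahead and pick. Rising recovery can mislead when a library was raised or sorted against tissue membranes, because those carry extracellular matrix and enrich clones that stick to the matrix a monolayer deposits. Such libraries need subtraction on the target cells' decellularized matrix in every round. You immunized and sorted with purified recombinant receptor, so that source of matrix binders is absent, and the comparison with your irrelevant nanobody can be read normally. Sequence the clones and test them as soluble proteins on live cells, with receptor knockdown cells as the usual specificity control.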